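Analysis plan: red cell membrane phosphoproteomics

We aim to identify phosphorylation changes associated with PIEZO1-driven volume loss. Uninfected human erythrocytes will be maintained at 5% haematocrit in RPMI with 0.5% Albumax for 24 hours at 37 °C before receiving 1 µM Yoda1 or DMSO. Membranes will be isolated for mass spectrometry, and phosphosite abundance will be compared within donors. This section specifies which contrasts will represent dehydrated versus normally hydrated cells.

The conventional choice would be a single 30-minute contrast, since calcium and cell shape respond within minutes. In this medium, however, dehydration becomes detectable only at about 6 hours, so that contrast would not represent established volume loss.

We will therefore harvest at 30 minutes, 6 hours and 24 hours, each with time-matched DMSO. Every harvest will have its own osmotic fragility curve, because later hydration cannot be assigned to earlier lysates. Late shifts toward lower tonicity will be confirmed by falling pellet water and potassium loss exceeding sodium gain.

Each batch will include fresh, washed cells at 2.5% haematocrit, given 1 µM Yoda1 or DMSO for 30 minutes at 37 °C in HEPES-buffered saline with 2 mM calcium. A shift there verifies the stock and assay.

Sites that change while curves overlap will be reported as preceding detectable dehydration, although slight water loss could go unseen. The primary contrasts will be Yoda1 versus DMSO at 6 and 24 hours, wherever dehydration is confirmed.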